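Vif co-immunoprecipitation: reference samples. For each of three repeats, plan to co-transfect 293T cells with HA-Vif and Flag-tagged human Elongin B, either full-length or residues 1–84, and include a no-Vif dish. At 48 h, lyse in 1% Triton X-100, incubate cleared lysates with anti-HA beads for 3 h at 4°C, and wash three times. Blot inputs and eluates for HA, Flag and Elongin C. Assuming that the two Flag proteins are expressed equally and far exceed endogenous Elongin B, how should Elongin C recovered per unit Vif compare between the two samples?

I first need to know what holds Elongin C on Vif. The Vif BC-box helix binds directly into a hydrophobic pocket on Elongin C, while Elongin B stabilises Elongin C mainly through its ubiquitin-like domain. Residues 1–84 retain essentially that whole domain.

Could the deletion nevertheless break the dimer? It removes some contacts with Elongin C, and with the Flag protein in excess I can't count on endogenous Elongin B to mask a defect. But the main interface, including the shared beta sheet, remains. Recovery would fall substantially only if those peripheral contacts were needed to hold the dimer together, which seems unlikely.

I also wonder whether losses during washing really cancel. The missing tail can make a secondary contact with Vif's proline-rich region, so the truncated complex might dissociate somewhat faster. That contact is weak beside the BC-box interaction, however, which should survive three cold Triton washes. A modest loss is plausible, but a collapse is not what I would predict.

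Finally, Vif abundance could differ if the tail helps it fold or recruit other partners. Dividing by eluted HA handles a difference in the amount captured, provided the bands are unsaturated, and the no-Vif dish shows me background binding.

I therefore expect roughly similar Elongin C per unit Vif in both samples, perhaps slightly less with residues 1–84. Both Flag proteins should appear in the eluates, confirming that the truncated protein joins the complex.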